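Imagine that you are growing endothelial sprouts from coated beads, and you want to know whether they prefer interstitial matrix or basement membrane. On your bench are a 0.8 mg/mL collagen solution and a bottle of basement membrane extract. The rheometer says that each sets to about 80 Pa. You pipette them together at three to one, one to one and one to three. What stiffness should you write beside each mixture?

Most of you want to write 80 throughout. At one quarter extract, you may be right. At half and three quarters, expect something softer than either ingredient.

Why? Each liquid dilutes the other, and stiffness falls faster than concentration. Half the collagen gives only a quarter to an eighth of the modulus. Fibrils become fewer, shorter and less connected, and thinned extract cannot cover that loss.

We estimate dilution alone as Gc(1−f)^a + Ge·f^b, with f the extract fraction and Gc and Ge the pure moduli. The exponents come from log-log fits to each ingredient's dilution series. Try two for both, and the midpoint gives 40 Pa. That is an unvalidated guide, and the pattern itself rests on little evidence.

So measure each mixture three times with one extract lot, at 1 Hz and 1% strain, after 30 minutes on the plate at 37 °C. Inspect branching by confocal reflection beside collagen diluted equally with buffer. If a mixture softens, your sprouts face altered ligands, mechanics and connectivity together. Hold collagen constant with a stronger stock and measure again.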